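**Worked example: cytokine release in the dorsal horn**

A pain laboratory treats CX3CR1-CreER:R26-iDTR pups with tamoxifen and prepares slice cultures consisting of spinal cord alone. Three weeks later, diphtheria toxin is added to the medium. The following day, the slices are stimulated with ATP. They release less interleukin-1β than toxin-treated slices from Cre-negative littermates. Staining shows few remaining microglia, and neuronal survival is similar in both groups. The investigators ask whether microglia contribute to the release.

Testing a day after toxin is a problem when pain behaviour is measured in living mice of this line. Dorsal root ganglion macrophages are killed despite the three-week wait, so such tests belong on day 3, when those cells have repopulated and microglia are still scarce. These cultures, however, contain no ganglia, and the toxin was applied in the dish. Loss of ganglion macrophages therefore cannot explain the difference. Keep the next-day measurement, compare it with the controls as usual, and read the reduction as support for a microglial contribution.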